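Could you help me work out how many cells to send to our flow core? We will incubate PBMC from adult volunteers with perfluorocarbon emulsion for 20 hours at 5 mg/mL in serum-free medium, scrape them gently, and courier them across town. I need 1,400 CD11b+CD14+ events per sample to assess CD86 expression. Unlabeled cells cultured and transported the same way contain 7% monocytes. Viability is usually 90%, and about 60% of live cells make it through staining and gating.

Send enough to stain at least 750,000 cells per labeled tube. Your baseline implies that 20,000 live events would do, but this incubation can shrink the monocyte gate by about an order of magnitude without hurting viability.

1. Anticipate 7% × 0.06–0.12, or roughly 0.4–0.8% monocytes, even from low-attachment flasks.
2. Budget conservatively for 1,400 / (0.07 × 0.05) = 400,000 live events. Dividing by 0.90 × 0.60 gives about 740,000 cells. Ask the core to stop on the monocyte count.
3. First send labeled and unlabeled pairs from several volunteers by the same courier, because the factor is only provisional. Reset it slightly below the lowest labeled-to-unlabeled ratio you find.
4. Record absolute monocyte yield as its own quality check. Inspect the emptied flasks and stain a cold EDTA rinse for cells left behind. Include CD33 with HLA-DR to find monocytes whose CD14 has dimmed.
5. Interpret CD86 cautiously if monocytes are physically missing. Longer acquisition improves precision, but the recovered cells may differ from the lost ones, and no harvesting fix has been validated.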